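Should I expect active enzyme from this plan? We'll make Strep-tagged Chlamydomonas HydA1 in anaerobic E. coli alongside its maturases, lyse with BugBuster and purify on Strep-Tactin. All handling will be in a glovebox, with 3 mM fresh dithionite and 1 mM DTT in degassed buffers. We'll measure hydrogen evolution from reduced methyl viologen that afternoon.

Oxygen is everyone's first thought, and your glovebox and reduced buffers cover it.

I paused instead at the supposedly mild extraction, because a protein can come through such a step able to bind a column but unable to work. A four-subunit [FeFe]-hydrogenase can emerge from B-PER nearly inactive, whereas sonication with DTT and FMN yields active enzyme. The reason is unknown.

That outcome requires an enzyme vulnerable to the chosen procedure. Yours is the single-subunit HydA1, which is known to stay highly active after BugBuster lysis. It reportedly declines faster without fresh dithionite, but you already have a combination that works on this resin. Expect clear hydrogen evolution, assuming normal maturation. Lyse with BugBuster, purify in your stated buffers and assay as planned.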